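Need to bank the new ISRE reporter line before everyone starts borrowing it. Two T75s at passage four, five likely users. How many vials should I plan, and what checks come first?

Plan on about 20 vials, with six as a master bank that nobody borrows and 14 as a working bank. That gives each user two working vials and leaves four for a test thaw and spares.

First, test for mycoplasma, ideally after several days without antibiotics. Then run a type I interferon dose response, recording background, fold induction and EC50 as the benchmark for later thaws. If people will transfect RNA, check a control ligand too, since an interferon response doesn't prove that the sensors work. Send a pellet for STR profiling if the line is human, but freeze while you wait and hold distribution until the results are back.

Assuming a 293-type line, each T75 should give roughly 6 to 10 million cells at 80% confluence. Freeze one flask now as the master bank, at 1 million or more cells per vial. Expand the other into two T175s under the usual selection, and freeze the working bank at about 2 million per vial. Larger cells may need an extra passage.

Use healthy, growing cells above 90% viability, in 1 mL of complete medium or serum with 10% DMSO and no selection drug. Cool overnight in a controlled-rate container at −80 °C, then move them to liquid nitrogen, splitting the masters between two tanks if possible.

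After a week, thaw one working vial and check recovery, mycoplasma and interferon response, restoring selection once the cells have recovered. Ask each borrower to freeze a few vials of their own straight away and to restart after 10 to 15 passages, because reporters can silence over time.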